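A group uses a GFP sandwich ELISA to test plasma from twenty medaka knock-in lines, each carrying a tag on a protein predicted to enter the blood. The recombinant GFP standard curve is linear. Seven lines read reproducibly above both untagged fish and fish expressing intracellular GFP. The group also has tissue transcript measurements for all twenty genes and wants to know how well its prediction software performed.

**Was the software only 35% accurate?** That does not follow. Tagged proteins may misfold, lose their tags or fall below background, and a GFP standard curve cannot count those misses.

**Which comparison is needed?** Assay five or more comparably tagged, established plasma proteins spanning the candidates' abundance, size and processing. Divide the number detected by the number tested, then multiply by twenty. Detecting 40% would predict roughly eight positives even from flawless software, though few controls leave wide uncertainty.

**Can highly transcribed negatives be rejected?** No. Transcript abundance cannot be assumed to predict detection.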